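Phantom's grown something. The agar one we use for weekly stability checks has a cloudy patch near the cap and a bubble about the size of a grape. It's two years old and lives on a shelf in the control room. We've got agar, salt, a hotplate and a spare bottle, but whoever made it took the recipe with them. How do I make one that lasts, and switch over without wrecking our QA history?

That sounds like microbial growth plus shrinkage or gas, so keep it sealed and make a replacement with preservative.

- Start with 30 g agar and 5 g salt per litre of distilled water. Add about 1 g potassium sorbate with enough citric acid to reach pH 5, after boiling, since hot acid weakens agar. Sodium azide at 0.05% lasts better but is highly toxic and must never meet acid, so involve your safety officer.
- Plain agar has a long T1. For brain-like relaxation, follow the published fBIRN recipe, which uses nickel chloride, a carcinogen needing proper handling and disposal.
- Simmer with stirring until fully dissolved, replace evaporated water, cool to about 60°C and add the preservative. Pour slowly into the disinfected, warmed bottle, filling it to the brim. Cool slowly, then seal tightly.

Let it settle for several days, and store it in the scanner room, away from light, so its temperature matches. Mark its orientation, weigh it to track drying, and tape the recipe on.

Scan both phantoms back to back for four to six sessions, avoiding the old one's damaged region. Set fresh limits for the new one and mark the changeover, keeping the old values unscaled. Check recent records for drift caused by the bubble, and if the old phantom is already unstable, bridge with the manufacturer's phantom instead.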